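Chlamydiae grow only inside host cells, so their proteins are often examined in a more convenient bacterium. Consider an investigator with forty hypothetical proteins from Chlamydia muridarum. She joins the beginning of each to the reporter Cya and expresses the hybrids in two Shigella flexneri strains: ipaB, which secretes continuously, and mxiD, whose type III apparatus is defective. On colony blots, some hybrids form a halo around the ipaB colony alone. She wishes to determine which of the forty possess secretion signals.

Colony evidence is asymmetric. A halo specific to ipaB demonstrates secretion, whereas its absence decides nothing, even with an expressed hybrid and satisfactory controls. Stopping at the plate may sacrifice something like a third of the detectable signals in a promising collection. The proportion is not well established, and only retesting reveals it for a given set.

Every hybrid not already positive therefore proceeds to liquid culture. With a small collection, it can be simpler to begin there. Both strains are grown to exponential phase and centrifuged. The supernatant is concentrated about 25-fold relative to the pellet, and both are immunoblotted for Cya. Each construct is then checked with two further antibodies. Cytosolic cAMP receptor protein must remain in the pellet, showing that cells stayed intact, and IpaD must appear in the ipaB supernatant, showing that the apparatus was active.

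The supernatant band has meaning only in relation to the amount of hybrid made:

Secreted fraction = (S/c)/(S/c + P)

S and P are the unsaturated supernatant and pellet intensities, and c states how many times more culture the supernatant lane represents. When c is 25, a band one hundredth as intense as the pellet band corresponds to just 0.04% release. No boundary has been validated, so known secreted and non-secreted hybrids are run for comparison.

A clear share released by ipaB but not mxiD indicates a signal. An expressed hybrid that is undetectable outside the cells, or barely detectable despite great abundance, is scored as having none. Release from mxiD, or failure of expression or a control, prevents a verdict. Each verdict is reported with its assay.

Negatives warrant inspection of start codons and orthologs, since a hybrid may contain the wrong segment or present the right one badly. Computational prediction cannot substitute for the retest. False positives appear uncommon, but should be checked using hybrids from cytosolic chlamydial proteins. Whether a positive protein actually enters the host cell remains a separate experimental question.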